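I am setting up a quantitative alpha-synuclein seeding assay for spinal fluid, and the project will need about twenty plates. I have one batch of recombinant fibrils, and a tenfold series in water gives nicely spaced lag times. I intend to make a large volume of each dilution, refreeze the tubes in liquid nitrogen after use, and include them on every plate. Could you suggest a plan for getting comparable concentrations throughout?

Most people would first split those dilutions into single-use tubes, but that still freezes them once. A single cycle in water can markedly shorten lags, five can shorten them more, and the weakest standards move furthest. Seeds in spinal fluid show no obvious change, so your unknowns would read low by an amount that no single offset corrects.

Aliquot the concentrated stock instead. For each plate, thaw one tube and dilute it that day into seed-negative spinal fluid, logging freezes before and after dilution separately. Fit lag = a − b × log10(concentration) over the straight region and read unknowns from that line.

The fluid itself can accelerate or suppress seeding, and laboratories differ on which happens. Before starting, put an identical dose into several donors' negative fluid and into water. This shows the direction and spread, and comparisons between donors will remain approximate.

Support for the freezing effect is limited to one laboratory. Check it by running complete series in both diluents together after zero, one and five cycles.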